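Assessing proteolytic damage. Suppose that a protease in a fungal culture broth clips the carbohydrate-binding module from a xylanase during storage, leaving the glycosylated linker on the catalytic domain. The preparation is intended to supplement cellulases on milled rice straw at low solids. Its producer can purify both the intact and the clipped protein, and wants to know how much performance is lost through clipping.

Most people would simply compare the two proteins, and here they would be right. When the aim is to measure a module's benefit, a residual linker can exaggerate it, and differing results among labs make a linker-free check advisable. Here, however, the linker-bearing protein is the actual storage product, so any linker penalty belongs in the loss.

Titrate both per mole into fixed cellulases on the straw, in replicate and well below their melting temperatures. Interpolate the doses D giving equal glucose release, and report D(clipped)/D(intact) with its uncertainty.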